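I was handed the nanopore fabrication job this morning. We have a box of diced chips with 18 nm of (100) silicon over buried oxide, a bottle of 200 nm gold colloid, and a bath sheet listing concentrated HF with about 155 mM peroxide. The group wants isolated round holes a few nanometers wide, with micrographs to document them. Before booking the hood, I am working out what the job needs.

The openings in those micrographs will form wherever gold catalyzes silicon oxidation and HF dissolves the product, so each records a particle's path. In a thick wafer, that path can continue downward. Mine meets oxide after 18 nm, and abundant peroxide will probably sustain sideways etching instead. I could get slits under 10 nm wide and micrometers long, although the sheet easily satisfies the bulk rule, [HF]/([HF] + [H2O2]) > 0.7.

My first decision is therefore to use about 20 mM peroxide, with HF at 19 M. That means fresh 160:320:1 water, 49% HF and 30% H2O2 by volume. I'll protect backside oxide and allow 60 seconds under 10–20 µL. Even small skin exposures can kill, so full HF precautions apply.

My gold is far larger than 1.1 film thicknesses, so it should detach and leave 4–5 nm holes.

The peroxide window is only roughly known. I'll sacrifice one chip to wide SEM views, look for circular oxide undercuts, and size the holes by TEM. Any slits mean another try with half the peroxide and the same HF.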